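When does a negative test mean that something is missing? A bacterial surface protein with one substituted amino acid can lose all antibody staining on intact cells. Yet it is still exported, and the same antibody recognizes it once unfolded. Its new shape probably hides the binding sites.

Similarly, proteins with fatty anchors are identified by their preference for a detergent layer. When they aggregate, a portion behaves as though it had no anchor, probably because the fat is trapped within the clump. Unfolding restores the preference. Both negatives reflect the state of a target that was present throughout.

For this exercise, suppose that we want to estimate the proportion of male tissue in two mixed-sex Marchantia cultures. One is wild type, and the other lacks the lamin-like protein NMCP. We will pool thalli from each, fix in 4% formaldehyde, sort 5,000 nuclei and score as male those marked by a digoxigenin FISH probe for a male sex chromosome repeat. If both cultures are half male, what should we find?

To solve this, notice that every unlabelled nucleus will be called female, although labelling also depends on access. The knockout, like the bacterial variant, may present its target differently, and crosslinked chromatin may enclose DNA much as a clump encloses an anchor. That mechanism is conjecture. It is known, though, that this repeat can become undetectable in the knockout under fixation that wild type tolerates. Expect too few mutant males, perhaps none, falsely suggesting that males need NMCP to survive.

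Rather than trying to unfold the sample afterwards, lower the formaldehyde to 0.1% for both cultures. This working value recovers the mutant signal and leaves the wild-type spot compact and peripheral. First test known males of each genotype at 0.1%, 0.3% and 1%, keeping time and temperature constant. Choose one concentration at which nearly all intact nuclei are labelled in both, and count diffuse signals as well as bright spots.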